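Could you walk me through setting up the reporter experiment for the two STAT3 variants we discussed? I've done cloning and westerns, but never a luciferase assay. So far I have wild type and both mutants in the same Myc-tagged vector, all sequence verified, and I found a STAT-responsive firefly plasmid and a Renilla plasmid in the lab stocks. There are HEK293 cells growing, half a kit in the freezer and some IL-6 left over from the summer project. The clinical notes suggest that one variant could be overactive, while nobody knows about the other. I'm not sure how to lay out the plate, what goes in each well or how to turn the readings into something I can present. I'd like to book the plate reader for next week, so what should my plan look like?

I'd compare empty vector, wild type and both variants, each with and without IL-6, in triplicate, which fills one 24-well plate. First check that your kit is dual luciferase, and run a pilot on reporter-transfected cells with 0, 1, 10 and 50 ng/ml IL-6, plus untransfected wells for background. If the response is weak, try fresh IL-6 or add soluble IL-6 receptor.

On Monday, seed about 100,000 cells per well. On Tuesday, transfect each with 200 ng firefly reporter, 10 ng Renilla and 50 ng STAT3 or empty vector, using one master mix per construct. On Wednesday evening, change to 0.5% serum. On Thursday morning, add IL-6 at a submaximal dose, so overactivity can show, and book the reader for six hours later.

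Rinse gently, lyse in 100 µl passive lysis buffer for 15 minutes, and read 20 µl in a white plate, firefly then Renilla. Save the leftovers for a Myc blot to compare expression.

Subtract background, divide firefly by Renilla, and express everything relative to unstimulated wild type. Plot three independent experiments as individual points, and do statistics on those. An overactive variant should exceed wild type at baseline or low IL-6. HEK293 cells have their own STAT3, so an inactive variant may resemble empty vector, while a stimulated signal below that suggests a dominant negative.

If a variant and wild type are equally high, overexpression may have saturated the response. Before calling it normal, try 6, 12 and 25 ng STAT3, topped up to 50 ng with empty vector, or stimulate and read sooner after transfection.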